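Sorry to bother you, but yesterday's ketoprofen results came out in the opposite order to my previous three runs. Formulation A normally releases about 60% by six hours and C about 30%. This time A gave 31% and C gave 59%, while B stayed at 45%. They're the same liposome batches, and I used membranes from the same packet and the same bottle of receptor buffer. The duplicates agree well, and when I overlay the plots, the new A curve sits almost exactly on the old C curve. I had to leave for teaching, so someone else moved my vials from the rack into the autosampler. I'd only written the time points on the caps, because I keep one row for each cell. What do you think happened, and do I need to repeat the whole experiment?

The A and C rows were almost certainly swapped on the way into the autosampler, and you probably don't need to repeat everything. Loading the rows in reverse order would exchange A and C, leave B in the middle and preserve the duplicates, exactly as you saw.

1. Before moving any vials, photograph the tray and ask your colleague which end of the rack they started from. Compare that with the sequence table.
2. If you have leftover samples or receptor fluid traceable to each cell, inject the final A and C samples. A reading about twice C confirms a loading swap. Reinjecting the same vials won't help, because their identity is what's in doubt.
3. If those are also reversed, the formulations were probably swapped at dosing. In that case, or if nothing is left, check the stock labels and run just A and C in duplicate for six hours.

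If you can confirm the swap independently, relabel the data and record why, keeping the original files. Otherwise, set this run aside with a note, since matching curves alone don't justify relabelling. Your three earlier runs still stand.

Next time, write the cell and time on each vial body, such as A1 6h, and leave a tray map.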